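In some pig genome assemblies, certain nuclear insertions of mitochondrial DNA (NUMTs) differ from the mitochondrial genome by only about 2%, while the same insertions in most assemblies differ by about 10%. If age is taken as proportional to divergence, one insertion therefore comes out roughly five times younger depending on the assembly you pick.

The likely explanation is that assembly or error correction overwrites the NUMT with true mitochondrial sequence. Less likely, those animals really carry more mitochondria-like versions.

Most shared pig NUMTs agree across assemblies. Whether the discrepancy occurs in other species, or in plastid insertions in plants, isn't established, so check there too before dating an insertion or building a tree from it.

1. Find the locus by its nuclear flanks in many assemblies, ideally built with different pipelines. Two or three can mislead, because outliers can agree with each other.

2. Align every copy to the same mitochondrial genome and compare identities. If they agree, date the insertion as usual.

3. If a copy is several percentage points higher, or too few assemblies exist, inspect that animal's raw long reads that run from unique flanks into the insertion. If their consensus is more diverged than the assembly, the first thing to try is dating that consensus instead. If it matches, treat the sequence as real. Even so, copies of one insertion share one age, so don't date it from an outlier alone.

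4. Without such reads, prefer the lower identity shared by many assemblies, or report a lone value as unverified.

One workable dating recipe uses alignments longer than 150 bp, excluding the mitochondrial control region. First bracket the age by which related species share the insertion.

For insertions up to 10 million years old and above 80% identity, reconstruct the group's ancestral mitochondrial genome. Among sites where ancestral and modern sequences differ, find the fraction f at which the NUMT matches the modern base. The age is (1 − f) × T, where T is the ancestor's age.

Otherwise, use K/(Vmt + Vnuc), where K is the Kimura distance between NUMT and mitochondrial DNA, Vmt is that segment's mitochondrial substitution rate, and Vnuc is about 2.2 × 10⁻⁹ per site per year in mammals. Computed ages in pigs often miss their brackets, so report both.

You can skip the identity check when only scoring presence or bracketing age, since the insertion is present at either identity. Absence is less certain, because fragmented assemblies can miss insertions. For any date computed from sequence, compare identities first.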